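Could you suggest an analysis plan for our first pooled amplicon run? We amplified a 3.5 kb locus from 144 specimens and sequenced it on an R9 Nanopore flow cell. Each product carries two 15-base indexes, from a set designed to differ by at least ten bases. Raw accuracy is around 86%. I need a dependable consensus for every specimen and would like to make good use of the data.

The natural first move is to allow four edits per index, since the spacing seems to permit it and many more reads get assigned. Resist that move. Badly read indexes, indels and matches in flanking sequence put reads under the wrong specimen, and polishing may not outvote them. Consensus error can climb from a few bases per thousand to a few per hundred.

Instead, demand both indexes with at most two edits each, and give primers their own tolerance. Filter on length and quality, then count. Each specimen needs 30 reads, and you should aim for 100 or more. Retry those under 30 at three edits, and sequence them again if they remain short. Search each specimen's reads against a local library for mixed taxa, then assemble and polish.

Support for these settings is narrow, so check them. The share of reads in unused index combinations jumps when matching becomes too loose. Also subsample a few deep specimens repeatedly at several depths. If error against independent references is still falling at your planned depth, sequence more.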